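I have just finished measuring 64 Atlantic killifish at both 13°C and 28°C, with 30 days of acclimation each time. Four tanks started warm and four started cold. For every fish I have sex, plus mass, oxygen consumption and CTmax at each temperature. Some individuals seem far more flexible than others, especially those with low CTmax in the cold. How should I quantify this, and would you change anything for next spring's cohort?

Most people would pool the tanks and subtract each fish's cold value from its warm one, trusting the balanced design to cancel history. But history seems to act in one direction. A month after warm acclimation and testing, killifish can retain about 1°C of extra CTmax and a lower metabolic rate, while earlier cold leaves no evident mark. Warm starters then look less plastic in CTmax and more plastic in metabolism. Pooling retains half that bias and disguises schedule differences as individuality.

1. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish) + (1 | tank)`, logging oxygen consumption. Omit period, which duplicates the interaction, and individual slopes, which need replicate measurements.
2. Most importantly, contrast the orders at 13°C and again at 28°C, with confidence intervals. A gap confined to 13°C suggests warm carryover. If you find one, take the mean temperature effect from the first round alone.
3. Score CTmax plasticity as warm minus cold, and mass-corrected metabolic plasticity as log2(warm/cold). Compare fish within each order, and check that conclusions agree.
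4. Model the two temperatures' variances separately if they differ. Even independent readings give R² = Var(cold)/[Var(cold) + Var(warm)] between the change and the cold value, so your flexible, low-CTmax fish do not establish a trade-off.

Next spring, start everyone cold, follow with about four weeks warm, and keep constant-temperature controls for time and retesting effects. Always do respirometry before CTmax. If you need both orders, give warm starters six to eight weeks in the cold, checking for a plateau with fresh spare fish of matching history each time. Minimize warm trials before cold measurements, and let some warm starters skip theirs to separate heat hardening from slow acclimation.

The evidence covers one species, time effects remain possible, and these precautions are reasoned rather than tested, so the controls matter.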